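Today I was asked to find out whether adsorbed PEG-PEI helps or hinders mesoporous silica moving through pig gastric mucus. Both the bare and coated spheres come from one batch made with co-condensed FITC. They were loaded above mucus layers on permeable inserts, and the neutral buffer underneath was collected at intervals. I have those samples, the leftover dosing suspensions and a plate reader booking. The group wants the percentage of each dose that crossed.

The usual approach is to read the samples directly against one curve, but that treats a dimmer particle as less material. PEG-PEI can reduce emission by a factor of roughly 5 to 20, whatever the positive zeta potential seems to promise. I could mistake that for trapping in mucus.

Support for those figures is slim, so I will find my own R = (coated − blank)/(bare − blank), using equal silica concentrations, a single gain and a bare control taken through the same handling.

What matters most is dissolving the particles and calibrating each formulation separately. I will dilute each dosing suspension in buffer collected beneath particle-free mucus. Those standards, the blanks and the samples all get NaOH to 1 M and a night on the rocker. I will then measure emission at 520 nm with 490 nm excitation and calculate (signal − blank)/slope. The collected volumes convert concentrations into amounts to compare with the dose.

A faint signal underneath could still be escaped label, so it will not prove that intact spheres crossed.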